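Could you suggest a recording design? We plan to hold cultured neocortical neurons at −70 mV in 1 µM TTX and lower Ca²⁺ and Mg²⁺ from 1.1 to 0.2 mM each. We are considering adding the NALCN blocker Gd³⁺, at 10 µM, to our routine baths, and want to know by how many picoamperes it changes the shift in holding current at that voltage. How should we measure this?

Comparing responses with and without a blocker becomes risky when the difference is credited to one target, since everything else the drug touches gets included. In these neurons, low divalents probably bring on an outward current that Gd³⁺ also blocks, so the difference at rest can understate NALCN.

You, however, are asking what the additive does to holding current at your working voltage. Any outward current it removes is a proper part of that answer, and dividing the total among channels would not change it.

Measure directly at −70 mV, keeping TTX present. Record the steady current in normal and low divalents, then repeat both with Gd³⁺ in the same cell. Subtract the shift with the drug from the shift without it, average across cells, and report the net Gd³⁺-sensitive shift.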